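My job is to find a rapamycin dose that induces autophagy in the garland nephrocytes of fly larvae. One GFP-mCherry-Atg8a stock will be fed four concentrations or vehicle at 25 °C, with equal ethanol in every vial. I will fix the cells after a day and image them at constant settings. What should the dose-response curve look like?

Solvent effects would be most people's concern, but the ethanol is the same throughout.

What bothers me is that I will measure how much of a marker remains, under a treatment that changes its disposal. Levels can then move with the exit rate while telling me little about supply. I remember that a transport blocker can raise the uridine content of control cells in uptake assays, possibly by keeping their own uridine from leaking out.

My case could be the reverse. The marker is Atg8a, and rapamycin should open its exit wider. Nephrocytes probably degrade it so rapidly that inducing autophagy through Tor knockdown can dim them without producing large, countable vesicles. I suspect that the drug will do likewise, giving a falling curve. If I looked for rising fluorescence, I could reject the very doses that work.

I will skip puncta and red/green ratios, since mCherry is undependable here. Instead I will plot background-subtracted whole-cell GFP, averaged per larva and divided by the vehicle mean, and provisionally treat a decline as more autophagy. Other labs do not all agree, so I will check that Tor RNAi lowers the signal and Atg5 RNAi raises it. Because rapamycin also affects protein synthesis, I will test whether plain GFP under the same driver stays steady, and examine my chosen dose by electron microscopy.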